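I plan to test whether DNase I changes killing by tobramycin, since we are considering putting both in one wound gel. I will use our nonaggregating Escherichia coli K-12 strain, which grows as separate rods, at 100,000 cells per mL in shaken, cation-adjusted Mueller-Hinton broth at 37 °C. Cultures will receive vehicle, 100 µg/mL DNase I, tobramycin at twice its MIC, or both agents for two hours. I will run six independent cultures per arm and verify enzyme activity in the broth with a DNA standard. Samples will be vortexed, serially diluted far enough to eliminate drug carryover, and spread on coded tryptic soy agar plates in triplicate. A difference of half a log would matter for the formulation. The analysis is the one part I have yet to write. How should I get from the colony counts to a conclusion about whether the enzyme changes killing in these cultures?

A colony represents one viable unit, which could be a single cell or a clump. If DNase broke up clumps held together by DNA, it could raise the counts without changing survival and appear to protect against tobramycin. But my strain grows as separate rods, and two hours in dilute, shaken broth gives it little opportunity to build a matrix. I am confident that colonies will track surviving cells about equally well in all four arms.

Continued killing on the plates is dealt with by dilution, and the DNA standard will tell me whether a null result could be due to inactive enzyme. Coding the plates removes my expectations from the counting. DNase might alter growth by itself, but the arm with enzyme alone lets me separate that from a change in killing. Nothing here calls for more than the usual factorial analysis.

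The independent unit is the culture, so I have six observations per arm. I will combine each set of triplicate plates into one estimate of colony forming units per mL and take its base ten logarithm, since killing is proportional and my threshold is in logs. If the standard deviation among cultures is around 0.2 log, I would expect a 95% interval of roughly 0.35 log on either side of the effect, which is narrow enough to be useful.

I will fit a linear model with tobramycin, DNase and their interaction. The quantity I want is the log reduction from DNase alone to both agents, minus the log reduction from vehicle to tobramycin alone, reported with its 95% confidence interval. Positive values mean more killing with the enzyme. An interval wholly within half a log of zero will mean no change large enough to matter in these cultures. One wholly beyond half a log in either direction will mean an important enhancement or antagonism, and one that straddles either threshold will leave the practical importance unresolved.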